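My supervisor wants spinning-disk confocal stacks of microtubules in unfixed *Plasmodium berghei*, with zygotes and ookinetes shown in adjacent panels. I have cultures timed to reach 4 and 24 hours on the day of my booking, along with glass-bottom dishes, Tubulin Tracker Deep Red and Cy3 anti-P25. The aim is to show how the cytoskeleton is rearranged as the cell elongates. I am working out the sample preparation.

Mature ookinetes seem to keep this tracker out, whatever instrument collects the light. Simply adding dye would probably show me zygote foci and blank ookinetes, and more laser power would not solve that.

I will therefore declump the older culture with a 26-gauge needle, permeabilize it for 2 minutes with 250 µg/mL L-α-lysophosphatidylcholine, and wash. The zygotes can stay intact. Both then receive antibody and tracker (1:2000) at room temperature for 45 minutes. Up to that point, my medium is PBS plus 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. For imaging, I will switch to calcium- and magnesium-free Dulbecco's PBS.

Since other groups have had mixed outcomes, a dish of untreated ookinetes will show whether treatment helps here. I will pick cells by P25 and outline before viewing far red, and note what share label, as some will not. The panels can contrast a focus with a peripheral array, but their intensities cannot measure relative polymer. Any seemingly missing array needs fixed-cell immunofluorescence.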